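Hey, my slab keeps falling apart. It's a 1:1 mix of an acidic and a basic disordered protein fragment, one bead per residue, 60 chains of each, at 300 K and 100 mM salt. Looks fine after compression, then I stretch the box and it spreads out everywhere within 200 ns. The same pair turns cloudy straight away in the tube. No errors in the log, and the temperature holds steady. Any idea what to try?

My best bet is that your model underestimates the attraction, putting 300 K above its critical temperature. Residue-level models with screened electrostatics omit counterion release, so they can miss real coacervation.

First rule out a setup error by checking the compressed slab's electrostatic energy, which should be clearly negative. If it's near zero, check the bead charges, a dielectric near 80, a cutoff of 3.5 to 4 nm, and a Debye length of 0.96 nm (kappa is 1.04 per nm, or 0.104 per Å). Also inspect the first stretched frame. Chains should be unwrapped before resizing, with coordinates unscaled and the barostat off.

Then run the compressed configuration at 250, 275 and 300 K, each at 25 and 100 mM, for about 500 ns. If it holds only when colder or less salty, cohesion is too weak. Either compare trends under those conditions or try Mpipi-Recharged, which was designed for charged condensates.

The box may also be too large for 120 chains, especially short ones. In 15 × 15 × 150 nm they total about 6 mM, and the slab must evaporate if the model's saturation concentration exceeds that. If tripling the chain count in the same box rescues it, keep the larger system.

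If nothing holds, check the net charge, since equal chain numbers needn't be neutral, and adjust the ratio before moving to explicit ions.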